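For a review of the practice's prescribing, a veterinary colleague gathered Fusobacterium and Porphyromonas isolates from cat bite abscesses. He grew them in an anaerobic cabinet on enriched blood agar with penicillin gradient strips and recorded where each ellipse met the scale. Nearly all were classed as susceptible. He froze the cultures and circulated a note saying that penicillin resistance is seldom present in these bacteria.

The note goes further than his measurements allow. With fastidious anaerobes, strips can place the penicillin endpoint too low, so some isolates labeled susceptible may be resistant. He should thaw the susceptible cultures, either all of them or a random selection, and test them by agar dilution against the same breakpoint. Rechecking only resistant cultures would uncover no misses. There is too little evidence to predict the shortfall in feline isolates, so his revised rate must come from that retesting. Meanwhile, the note should call the strip figure a probable underestimate.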